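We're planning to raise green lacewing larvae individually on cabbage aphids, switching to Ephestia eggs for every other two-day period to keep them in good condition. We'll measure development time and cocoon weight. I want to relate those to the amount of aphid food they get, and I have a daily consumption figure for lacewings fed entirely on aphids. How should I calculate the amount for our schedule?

Multiplying that figure by the number of aphid days is customary, but it assumes that eggs leave the appetite for aphids unchanged. Adult Orius majusculus on such a rotation remove only about a third as many young Spodoptera littoralis per prey period as they do without eggs. Whether lacewings respond similarly is an open question, so measure it.

For two or three cycles, give the same aphid surplus to aphid-only, alternating and predator-free dishes, matching lacewings by instar. Use young aphid nymphs so births don't obscure losses. Check that aphid-only losses clearly exceed predator-free losses, subtract the latter, and calculate removal per living lacewing per aphid period. Divide the alternating result by the aphid-only result. Half that ratio is a tentative, unverified estimate of relative intake.

Keep the aphid-only group as your worst case. Add eggs alternating with nothing, half starting on each phase. If those lacewings survive and grow equally well, aphids add no detectable benefit.

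Use your aphid-day calculation if the ratio is near 1. Otherwise, scale it by the measured ratio.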